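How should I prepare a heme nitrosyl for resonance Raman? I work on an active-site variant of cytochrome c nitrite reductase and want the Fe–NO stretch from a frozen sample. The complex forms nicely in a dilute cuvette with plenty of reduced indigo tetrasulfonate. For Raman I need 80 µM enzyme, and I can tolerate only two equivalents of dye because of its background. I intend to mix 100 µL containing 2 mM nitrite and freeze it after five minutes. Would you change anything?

Add about 30 equivalents of an NO donor after the reduction. Variants can slowly leak NO from the heme. Your cuvette has enough dye to keep rebuilding the nitrosyl, but two equivalents get used up, which can leave half or more of the sites empty. Free NO pushes the dissociation backward, whichever spectrometer you use.

Make 20 mM DEANO (diethylamine NONOate) in anaerobic dilute NaOH, at pH 11 or higher. Incubate enzyme, nitrite and dye in anaerobic 50 mM HEPES, pH 7, for 30 minutes. Add 12 µL of donor to your 100 µL, cap it, wait another hour and freeze without admitting air.

Five minutes is probably far too short. Some variants need over an hour, apparently because the reduction is unfavorable until slow loss of the proximal ligand pulls it forward.

These are starting values, so try the same ratios with 10 µM enzyme and see when the heme absorbance settles. When assigning bands, remember that the product is likely to be mainly five-coordinate and may not be a catalytic intermediate.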